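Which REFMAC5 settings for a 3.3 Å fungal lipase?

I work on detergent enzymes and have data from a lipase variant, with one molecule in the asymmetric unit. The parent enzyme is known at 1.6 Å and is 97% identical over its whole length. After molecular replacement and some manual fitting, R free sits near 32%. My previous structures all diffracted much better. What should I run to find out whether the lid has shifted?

Best answer: First check whether your old scripts generate riding hydrogens, and change that line to MAKE HYDROGEN NO. They look free because their positions follow from the other atoms, but at worse than 3 Å REFMAC5 tends to finish about half a point higher in R free with them.

Resist fixing the X-ray weight at something small, as the automatic choice usually beats it.

Next, have ProSMART derive restraints from the parent. Give them 40 cycles without jelly-body, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Feed that model into a second job of 20 cycles, with the external restraints gone and jelly-body sigma at 0.01. If you use both kinds together, the pull towards the parent never stops, which matters when you are looking for a shifted lid.

Compare against jelly-body alone on both R free and MolProbity percentile, then examine the lid's difference density.

The reason for the hydrogen penalty is unknown, and your version may behave differently. Two jobs differing only in that keyword will tell you.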